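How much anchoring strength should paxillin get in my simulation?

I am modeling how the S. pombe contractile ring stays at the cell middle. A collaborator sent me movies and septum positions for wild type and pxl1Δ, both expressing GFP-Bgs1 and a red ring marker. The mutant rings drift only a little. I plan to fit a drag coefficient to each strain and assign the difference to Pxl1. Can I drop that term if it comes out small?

Get measurements from cells with untagged Bgs1 before fitting that term. GFP-Bgs1 partially rescues the sliding and septation defects of pxl1Δ, so your fit would probably give Pxl1 too little weight. Having the fusion in both strains does not cancel its effect. The mutant improves, while wild-type rings already stay put.

Here is what to request.

1. Have your collaborator grow replicate cultures of wild type and pxl1Δ, each with tagged and untagged Bgs1. All four should carry the same red marker.
2. Score them using Calcofluor White, so that detecting septa does not depend on GFP. For cell length L and septum-to-nearest-tip distance d, percent offset is 100 × (L/2 − d)/L. Keep the full distribution for fitting and report the fraction beyond 10%.
3. Count cells with one septum separately from those with several. With untagged Bgs1, expect nearly half of mutant cells to be septated and about three septa in ten to pass the offset cutoff.
4. Use the untagged pair for the main effect. Calculate bias in defect frequency as (tagged mutant − tagged control) − (untagged mutant − untagged control), with a confidence interval across replicates. A negative value indicates rescue, and a positive one indicates aggravation.
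5. Film rings about every three minutes from spindle appearance, with Bgs1 untagged, and fit your coefficients to those tracks. Check the red marker too, by comparing septum positions with those of a marker-free mutant.

I would not simply rescale the existing tracks. The rescue is known from a single construct, and its size could differ in your collaborator's strains.

If new data are out of reach, retain the term, label it as fitted in the GFP-Bgs1 background, and say that it probably understates Pxl1's contribution. Then check how your predictions change with larger values.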